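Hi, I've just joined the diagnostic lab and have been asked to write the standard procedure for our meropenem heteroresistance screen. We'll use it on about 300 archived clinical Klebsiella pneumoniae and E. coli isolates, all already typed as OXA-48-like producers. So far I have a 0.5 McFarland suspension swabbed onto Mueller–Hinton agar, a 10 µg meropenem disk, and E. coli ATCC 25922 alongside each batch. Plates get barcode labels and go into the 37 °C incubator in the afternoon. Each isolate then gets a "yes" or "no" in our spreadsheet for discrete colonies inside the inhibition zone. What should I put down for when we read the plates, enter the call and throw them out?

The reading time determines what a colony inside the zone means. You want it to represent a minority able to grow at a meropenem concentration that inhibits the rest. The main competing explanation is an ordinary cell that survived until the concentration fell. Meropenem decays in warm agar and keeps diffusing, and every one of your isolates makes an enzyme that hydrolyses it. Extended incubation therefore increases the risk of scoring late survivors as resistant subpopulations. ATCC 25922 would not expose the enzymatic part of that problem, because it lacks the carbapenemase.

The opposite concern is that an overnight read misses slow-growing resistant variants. A cell inside the zone has to recover from meropenem damage and then multiply into millions while still exposed. Until it does, its patch of agar looks empty. Being able to survive there says little about how quickly it grows, so a clear morning zone could hold colonies too small to see.

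Principles do not give the length of that delay. It has been found in experiments on OXA-48-like producers that some show nothing at 20 hours and distinct colonies by about 40, although the evidence is slight and the best endpoint uncertain. Returning clear plates to the incubator for another day is all it takes to find them. Regrowth after drug loss can then be examined separately, without sacrificing these isolates.

Write: "Read at 18–20 hours, scoring inner colonies as yes. Reincubate every clear zone as undetermined, make its final call at about 40 hours, and only then discard the plate." Require the control zone to stay clear for the same 40 hours. Because that cannot exclude enzymatic drug loss, promptly compare meropenem MICs of a few late colonies with their parents'.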